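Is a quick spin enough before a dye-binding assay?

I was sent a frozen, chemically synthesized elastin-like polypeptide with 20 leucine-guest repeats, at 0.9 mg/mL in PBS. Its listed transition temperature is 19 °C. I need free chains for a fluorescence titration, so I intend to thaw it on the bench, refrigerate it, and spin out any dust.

Best answer: That spin could remove your peptide. Concentrated stocks of short, hydrophobic ELPs can contain aggregates after thawing, and these may persist far below the listed transition.

Thaw it cold, keep it off the bench, and bath sonicate on ice for about 30 minutes before centrifuging. Reports from different labs are mixed, so check an unspun aliquot by dynamic light scattering at 5 °C. You want sizes below about 10 nm. If you see hundreds of nanometers, add cold buffer, aiming below 0.4 mg/mL, and sonicate again.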